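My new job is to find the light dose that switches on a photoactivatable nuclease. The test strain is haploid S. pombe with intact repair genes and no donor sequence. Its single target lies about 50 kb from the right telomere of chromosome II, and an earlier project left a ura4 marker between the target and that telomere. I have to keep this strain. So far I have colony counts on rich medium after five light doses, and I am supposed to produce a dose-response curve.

I should plot loss of ura4 against light dose. Colony number could stay flat even at full activation, because cells can shed a dispensable tip, degrade around 20 kb inward to a repeat, and recombine there to gain another end. That would preserve the colony but remove my marker.

I will first confirm that no essential gene lies distal to the target. Then I will illuminate cells in medium containing uracil, recover colonies in the dark with uracil still present, and replica-plate onto medium without it. For each dose, my score is the fraction of colonies that fail to grow on the replica, minus that fraction in the dark control. Subtelomeric markers can be silenced, so I will confirm by PCR that ura4 is physically absent. If the scores all reach a ceiling, I will shorten the pulses.

This score follows from the repair mechanism but still needs validation. At a few doses, I will compare it with early qPCR across the target, normalized to an uncut locus, and include a catalytically inactive control.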